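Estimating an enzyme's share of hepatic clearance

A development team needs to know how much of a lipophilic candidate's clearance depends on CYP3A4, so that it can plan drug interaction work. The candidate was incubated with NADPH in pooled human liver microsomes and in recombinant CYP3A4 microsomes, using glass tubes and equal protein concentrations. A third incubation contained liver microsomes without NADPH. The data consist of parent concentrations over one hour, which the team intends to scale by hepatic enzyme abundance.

These data cannot give the CYP3A4 share, even provisionally. Scaling requires a metabolic rate, and the recombinant preparation has no measured background. Non-metabolic loss of a lipophilic compound can differ between preparations by tens of percentage points, despite glass and equal protein. Subtracting the liver control could therefore create all the apparent CYP3A4 activity or conceal real activity. Evidence for such differences is narrow and supplies no correction factor.

For now, report recombinant parent recovery and mark its fraction metabolized as undetermined. Then obtain the missing rate.

Incubate both preparations with and without NADPH, adding a microsome-free blank and non-expressing host microsomes with NADPH. Sample at zero and several early times, checking recovery against the amount added. For each preparation, percent NADPH-dependent depletion is 100 × (parent without NADPH − parent with NADPH) / starting parent. A difference within replicate scatter is unresolved. Where background or scatter rivals depletion, quantify metabolites against authentic standards, treating conversion as a lower bound. Carry forward into scaling only rates from the interval in which product rises linearly.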